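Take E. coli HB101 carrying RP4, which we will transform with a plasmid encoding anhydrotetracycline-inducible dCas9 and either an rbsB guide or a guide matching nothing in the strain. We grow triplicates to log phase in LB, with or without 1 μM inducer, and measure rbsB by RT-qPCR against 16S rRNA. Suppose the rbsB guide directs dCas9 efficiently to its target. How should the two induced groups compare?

Your two induced groups share the host, RP4, the dCas9 plasmid and the inducer, so the question is whether any of these could block induction or mimic knockdown. With dCas9 bound efficiently at a suitable site, transcription of rbsB falls, and because bacterial mRNAs generally turn over within minutes, the transcript should follow well within growth to log phase.

RP4 deserves a look because it carries its own tetracycline repressor and efflux pump, and anhydrotetracycline will induce that system too. To spoil the experiment, these would have to keep intracellular inducer below the level needed for dCas9 expression. That is unlikely, since anhydrotetracycline crosses membranes readily and binds TetR very tightly, and 1 μM, roughly 0.45 μg/ml, is a generous dose. Any burden from making the pump falls on both groups. The compound is also a much weaker translation inhibitor than tetracycline, so a large, guide-specific change in your 16S reference is improbable.

You might also wonder whether transformation or plasmid carriage shifts the rbsB baseline. It could do so relative to untransformed HB101, but your control has undergone the same handling and carries the same plasmids apart from the guide sequence. The stress of transformation will be long gone, and the remaining burden would have to differ severalfold in its effect on rbsB between two almost identical constructs to imitate a good knockdown. There is no reason to expect that.

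You should see substantially less rbsB mRNA, normalised to 16S, in the induced rbsB-guide cultures than in the induced non-targeting cultures. As a rough estimate, expect severalfold to tens of fold, or about two to five or more cycles in ΔΔCt, using an amplicon downstream of the guide site. The uninduced rbsB-guide group may be somewhat reduced through leaky dCas9 expression, so the induced non-targeting group is the right baseline.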